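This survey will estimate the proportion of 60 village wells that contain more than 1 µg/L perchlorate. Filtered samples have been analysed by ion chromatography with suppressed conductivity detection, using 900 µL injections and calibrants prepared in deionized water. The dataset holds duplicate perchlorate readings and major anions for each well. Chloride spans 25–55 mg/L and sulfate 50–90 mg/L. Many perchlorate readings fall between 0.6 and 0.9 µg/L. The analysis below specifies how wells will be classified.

Counting raw readings above 1 µg/L would probably miss contaminated wells. Major anions distort perchlorate's peak, potentially removing 30–50% of the signal, with greater losses at larger volumes and lower concentrations.

Because findings vary between laboratories, we will measure this ourselves. Perchlorate-free waters spanning the wells' anion levels will be spiked at 1 µg/L and injected at 900 µL. Recovery is their peak area divided by an equal deionized-water standard's area.

Each reading will be divided by its matching recovery. Estimates above 1 µg/L will count as probable exceedances, pending mass spectrometry.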